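A knockdown is meant to reveal an enzyme's job by taking it away. HepG2 liver cancer cells, however, have barely any RNA for the enzyme NSD1 to begin with. Targeting it probably yields only noise and off-target effects, however many replicates are sequenced. A standard stock's peculiarities recur in every repeat, where they can resemble findings.

**Exercise**

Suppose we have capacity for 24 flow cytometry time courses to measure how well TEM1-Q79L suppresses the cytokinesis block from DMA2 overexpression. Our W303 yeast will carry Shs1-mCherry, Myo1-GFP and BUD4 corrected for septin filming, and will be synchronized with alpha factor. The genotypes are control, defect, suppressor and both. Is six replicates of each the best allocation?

**Solution**

All six repeats would share one background whose influence on the readout is untested, so they would measure that influence ever more precisely without exposing it. Bud4 status, like NSD1 abundance, is settled before the treatment begins and limits what it can show. These cultures would consistently display failed division, and we would underrate the suppressor.

The remedies differ, however. A missing enzyme can be studied in another line, whereas here both backgrounds are informative. Hyperactive Tem1 restores septin clearance and proliferation with corrected or truncated BUD4, but restores division by cytometry only with W303's native truncation. The reason is unknown.

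Spend the 24 runs on three replicates of eight strains, with every genotype carrying each allele. Use the actual truncation, because deleting BUD4 permits septin clearance by itself. Spot all eight, and film the corrected set plus at least the truncated defect and suppressed strains. Analyse clearance, constriction, division and growth separately, without pooling backgrounds.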